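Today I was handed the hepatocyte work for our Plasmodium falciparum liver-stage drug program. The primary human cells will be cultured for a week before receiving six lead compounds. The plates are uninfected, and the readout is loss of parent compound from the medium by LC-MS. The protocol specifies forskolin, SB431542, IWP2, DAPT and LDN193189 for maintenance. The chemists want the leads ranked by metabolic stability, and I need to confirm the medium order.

A medium that keeps hepatocytes differentiated does not necessarily support a parasite inside them. That matters when week-old cultures are infected with P. falciparum and scored for schizont number or size. There, this cocktail performs poorly despite containing three individually useful compounds, and I would pick additives one by one against the parasite readout.

These plates contain no parasites, though. I am measuring the hepatocytes' own metabolism, so preserving their differentiated state is exactly what I need. Screening additives against schizonts would tell me nothing about this job. I will order all five and follow the protocol.

The usual controls will do. I will include reference substrates to confirm enzyme activity, cell-free wells to reveal chemical breakdown or binding to plastic, and a viability check. Every lead will see the same donor and cell density. After sampling over time, I will plot the natural logarithm of the fraction remaining, take k as the negative of the slope, and calculate half-life as 0.693/k. The chemists will get the leads ordered from longest half-life to shortest.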